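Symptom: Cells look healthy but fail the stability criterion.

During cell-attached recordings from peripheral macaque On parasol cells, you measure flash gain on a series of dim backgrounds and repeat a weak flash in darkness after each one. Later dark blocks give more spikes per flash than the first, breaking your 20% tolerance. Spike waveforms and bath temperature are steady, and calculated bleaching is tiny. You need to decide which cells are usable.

Move your stability check to a background near 0.05 isomerizations per rod per second, and record all dark responses before any background. Weak signals are suppressed by the circuit in darkness, leaving gain slightly below its peak. Earlier light appears to loosen this suppression without needing appreciable bleaching, so a stable cell can fail your test. A few extra dark minutes are no dependable cure, because the recovery time is not well known.

Start with an unexposed piece, since backgrounds shown to previous cells count too. Run several flash strengths in darkness, then immediately establish the reference and check that responses there scale with flash strength. Repeat one fixed flash on that background after each test level. Subtract preflash firing, divide by flash strength and wait for gain to plateau. Reject segments whose reference gain remains shifted beyond trial-to-trial uncertainty.

For existing recordings, use only the first dark block for dark normalization, and state its flash strength. Assess drift from any dim background you happened to repeat. If there is none, report stability as unverified.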